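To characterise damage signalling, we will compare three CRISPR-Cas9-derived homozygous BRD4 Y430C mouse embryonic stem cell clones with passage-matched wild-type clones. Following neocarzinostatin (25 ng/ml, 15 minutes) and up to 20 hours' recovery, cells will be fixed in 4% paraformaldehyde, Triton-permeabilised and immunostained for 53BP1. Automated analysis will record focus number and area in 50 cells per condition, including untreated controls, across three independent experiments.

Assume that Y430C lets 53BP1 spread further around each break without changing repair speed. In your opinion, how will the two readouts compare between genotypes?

I start from the idea that focus number reflects breaks formed and not yet resolved, while area reflects the chromatin coated around each. Wider spreading alone should change mainly area.

Focus counting was developed largely on flat somatic cells, and relies on separable nuclei, sparse foci and low background. Embryonic stem cells form domed colonies and have replication-associated foci, so I wonder whether enlarged foci would merge, or previously faint ones become countable. Either could shift counts modestly, with merging most likely at the early peak. Erasing the area difference would take severe crowding, which seems unlikely throughout recovery from this brief, low dose. Confocal stacks and the untreated controls should suffice.

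I also consider trisomy 11, which is common in cultured stem cells. It adds only roughly 2% more DNA, and any dosage effect would need to recur across three mutant clones while sparing passage-matched controls, so I find it an unlikely explanation.

I expect larger 53BP1 foci in Y430C cells, with broadly similar numbers that rise and then decline towards baseline over 20 hours at the same rate in both genotypes. Area should be the clear discriminator, and I would not read a small count difference as altered repair.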